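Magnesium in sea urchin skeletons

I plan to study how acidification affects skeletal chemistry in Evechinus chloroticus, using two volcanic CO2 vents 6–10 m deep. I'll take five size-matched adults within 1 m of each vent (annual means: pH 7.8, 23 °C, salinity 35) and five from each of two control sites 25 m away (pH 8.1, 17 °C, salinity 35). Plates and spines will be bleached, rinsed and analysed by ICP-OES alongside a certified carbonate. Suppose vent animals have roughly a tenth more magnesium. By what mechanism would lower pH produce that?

Your vents are 6 °C warmer than your controls. Magnesium in calcite rises with temperature, very roughly by 2–3% of its value per degree, so warming alone could produce the whole tenth. Because every low-pH site is also warm, this design cannot attribute the difference to pH, and there may be no pH mechanism to explain. Any preferential dissolution of magnesium-rich calcite would push the other way. Report the result as a vent-associated increase, most plausibly thermal. To isolate acidification, sample vents at ambient temperature, checking the water's Mg/Ca ratio, or rear urchins with pH and temperature varied independently and analyse the newly grown skeleton.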